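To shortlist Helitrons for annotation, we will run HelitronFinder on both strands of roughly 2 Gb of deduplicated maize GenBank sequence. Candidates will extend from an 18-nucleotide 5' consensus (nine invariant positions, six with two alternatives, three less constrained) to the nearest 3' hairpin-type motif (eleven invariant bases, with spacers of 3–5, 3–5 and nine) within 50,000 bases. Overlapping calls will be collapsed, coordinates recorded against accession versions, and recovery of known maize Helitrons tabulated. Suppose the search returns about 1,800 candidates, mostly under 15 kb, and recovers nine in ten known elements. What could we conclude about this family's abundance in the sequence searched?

My first question is how many candidates such short motifs would produce by chance. Assuming equal base frequencies, nine invariant positions and six twofold positions match about once in 17 million sites. Both strands supply four billion sites, so I get roughly 240 chance 5' matches, or fewer once the remaining positions count. Eleven invariant bases with nine spacer combinations match about once in 470,000 sites, giving each false start roughly a 10% chance of finding a 3' partner within 50 kb. That makes about 25 chance pairs, with a few more from false starts meeting real Helitron ends.

Maize is repetitive and compositionally uneven, so this estimate is rough, but it would have to be low by more than tenfold to alter the picture much. The lengths reassure me too, because chance partners would be spread almost evenly across 50 kb, whereas these mostly fall under 15 kb.

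I also wonder how far the 90% recovery generalises. Known elements probably resemble those used to define the motifs, so I would apply it to copies with recognisable ends, and not to truncated or divergent ones. That limits completeness without undermining the candidates found.

I would conclude that the family is abundant, with about 1,800 mostly genuine copies, or roughly one per megabase searched, and perhaps 2,000 with comparable ends after allowing for misses. Degraded relatives would add to that total. Individual boundaries still need checking during annotation, but chance pairing should account for only a few percent of the list.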